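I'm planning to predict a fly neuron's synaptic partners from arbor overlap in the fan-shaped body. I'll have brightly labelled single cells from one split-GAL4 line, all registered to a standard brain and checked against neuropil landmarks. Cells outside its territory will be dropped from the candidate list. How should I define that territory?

Best answer: Misregistration is what most people would fear, but your landmark checks cover it. Consider instead that all your outlines depend on one tool acting in living cells. Such tools can disturb their targets without any visible damage. Recording pipettes, for example, can find too few connections between hippocampal neurons, possibly because leaking solution suppresses synapses.

Your tool is the driver. If it restricts the arbor, you will discard real partners.

A split-GAL4 line can apparently truncate arbors, although the reason and prevalence are unknown, so pooling bright examples won't establish the territory. See whether known cell types in your line are shorter than in other lines. Then take the outline from an independent driver, preferably sharing neither hemidriver, or from an electron microscopy reconstruction of another genotype. If neither is available, calculate overlaps for both partial and full-layer coverage, and keep the extra partners as possibilities.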